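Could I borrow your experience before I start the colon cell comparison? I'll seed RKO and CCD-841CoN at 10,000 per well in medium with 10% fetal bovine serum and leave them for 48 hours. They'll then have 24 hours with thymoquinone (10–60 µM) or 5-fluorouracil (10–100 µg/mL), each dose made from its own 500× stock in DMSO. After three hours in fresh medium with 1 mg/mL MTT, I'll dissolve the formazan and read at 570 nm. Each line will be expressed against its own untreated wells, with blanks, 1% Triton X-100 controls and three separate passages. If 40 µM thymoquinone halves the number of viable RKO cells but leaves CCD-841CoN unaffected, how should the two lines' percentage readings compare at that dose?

I'd expect RKO to read about 50% of its untreated control and CCD-841CoN about 100%. Formazan roughly tracks viable cell number within a line, and since each line is compared with itself, their different growth rates and capacities to reduce MTT largely divide out. You're also changing the medium before the assay, so little thymoquinone remains to react with the dye.

The untreated wells have no DMSO, so let me think about whether the solvent could account for some of the drop. A 500× stock gives 0.2%, and because each dose has its own stock, that's the same across the series. Cultured lines generally tolerate that well for 24 hours, with appreciable toxicity usually needing roughly 1% or more. Any effect here should be a few percentage points at most, similar to well-to-well scatter and far too small to create or hide a halving.

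So, after blank subtraction, Triton should sit near zero, and at 40 µM the RKO percentage should be about half that of CCD-841CoN.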